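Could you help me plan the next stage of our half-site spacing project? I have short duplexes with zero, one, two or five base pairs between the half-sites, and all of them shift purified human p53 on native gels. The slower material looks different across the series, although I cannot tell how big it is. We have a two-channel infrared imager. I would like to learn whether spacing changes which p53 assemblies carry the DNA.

Native migration mixes size with charge and shape, so further shifts are unlikely to identify that material. Use gentle glutaraldehyde fixation and a cold SDS gel. Despite the fixative's weak reactivity with double-stranded DNA, short probes remain with the fixed p53, letting you read DNA directly on a ladder of known oligomers.

1. Put one infrared dye on each test duplex and another on a nonspecific duplex, so they can compete within a lane.
2. Try fresh glutaraldehyde between 0.01% and 0.5%, keeping a low dose that captures tetramers. For p53, 0.025% is suitable. Too much distorts migration.
3. Combine at most 2.5 µg p53 and 250 ng DNA in 50 µl. Prepare protein-only and binding-defective mutant controls, which should oligomerize without carrying dye.
4. Allow 15 minutes at 25°C for binding and another 20 minutes for fixation.
5. Add SDS sample buffer. Avoid heat unless you have confirmed that the probe stays on afterwards.
6. Separate on a 4–12% MOPS SDS gel at 4°C and 150 V until the 50 kDa marker is three-quarters down, roughly 3.5 hours. Free probe may run off.
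7. Image both dyes, stain for protein and align the images. The single tetramer appears near 260 kDa, with the double 200–250 kDa above it.
8. For each probe, calculate R = double-tetramer dye signal / single-tetramer dye signal.

Expect R to approach 0.6 for adjacent half-sites, falling to about 0.4 with one intervening base pair and a quarter or less with your longer spacers or nonspecific DNA. Base your conclusion on R and competition, because nonspecific DNA also labels single tetramers. Comparing dye with stain gives relative loading across bands.

Neither the mechanism nor the extent of retention is known, so these signals cannot supply affinities. Check any proposed stoichiometry or arrangement with native gels and, if necessary, electron microscopy.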